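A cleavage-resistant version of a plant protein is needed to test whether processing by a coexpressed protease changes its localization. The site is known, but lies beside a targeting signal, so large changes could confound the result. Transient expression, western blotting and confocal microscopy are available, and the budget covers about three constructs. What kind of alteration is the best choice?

I'd make a single substitution at P1, the residue just before the cut. Alanine is the usual choice, but use something bulky if the protease prefers small residues. If P1 contributes to targeting, change the key recognition residue farthest from the signal instead.

Spend the three constructs on wild type, this mutant and a second mutant at another recognition position, or with proline just after the cut if the signal needn't be helical. For plum pox or turnip mosaic NIa sites with valine at P5, give that second mutant alanines at both P2 and P1, since P1 alanine alone may allow cutting one residue upstream. Tag them identically, on the part you want to follow, without masking the signal.

Express each with and without protease, checking for absence of fragments by western and imaging at two to three days. Without protease, the mutants should localize like wild type, which shows that the signal still works. Check the blot for free fluorescent protein too, since it can mimic relocalization.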